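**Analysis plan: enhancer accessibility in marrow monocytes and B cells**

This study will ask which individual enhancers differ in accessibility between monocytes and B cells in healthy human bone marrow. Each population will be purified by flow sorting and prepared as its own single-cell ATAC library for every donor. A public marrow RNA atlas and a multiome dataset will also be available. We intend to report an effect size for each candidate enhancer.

The analysis will use peaks. Pooling accessibility into gene activity lowers broad classification error when RNA labels are transferred to healthy human marrow ATAC cells through a multiome bridge. Our cells will take their identities from sorting, so that step is absent, and pooling would erase the enhancer detail we need. We will define a common peak set, sum counts by donor and population, and test differential accessibility with donor as a blocking factor, controlling the false discovery rate. Effect sizes will be reported for each peak overlapping a candidate enhancer.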